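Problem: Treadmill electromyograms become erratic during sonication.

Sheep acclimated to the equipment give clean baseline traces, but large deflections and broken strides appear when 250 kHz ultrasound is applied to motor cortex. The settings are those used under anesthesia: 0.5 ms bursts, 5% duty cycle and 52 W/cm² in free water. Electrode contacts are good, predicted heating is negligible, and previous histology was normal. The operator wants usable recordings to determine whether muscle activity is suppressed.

Lower the intensity for each sheep until a brief test leaves it undisturbed. Most awake sheep may shake their heads or move suddenly at settings that were uneventful under anesthesia. Filtering the traces leaves that disturbance in place, and more equipment training cannot be relied on to remove it. Scalp sensation is one possible cause, since skin is exposed before the skull attenuates the beam. The reaction does not necessarily mean pain.

1. Pause data collection and sonicate for about ten seconds while watching the animal. After any reaction, reduce the output and repeat. Many sheep settle at 25–40% of the anesthetized setting, and a few need about 10%. Working upward from a low output is gentler but untested. Check any excitatory scheme on its own, using five bursts.
2. Calculate and record the final dose. In situ pulse-average intensity is the free-water value times about 0.26 for sheep at this frequency. Thus, 19 W/cm² in water gives roughly 5 W/cm² in the brain. Multiply by duty cycle for the temporal average, but never take a low average as proof of tolerance.
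3. Resume with on-target, off-target and no-ultrasound sessions in random order. Keep each animal's intensity identical on and off target, and use video to remove unrelated movement.
4. Verify that suppression remains. Record both sides during steady walking, rectify the signals, and express each 30-second segment as percentage change from baseline. A minute of sonication should lower contralateral amplitude by several percent, with recovery in about two minutes and no matching change in controls. Step counts may stay the same.

These values are provisional and apply to unrestrained ewes. Repeat the short tests whenever the restraint, beam path, frequency or species changes.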